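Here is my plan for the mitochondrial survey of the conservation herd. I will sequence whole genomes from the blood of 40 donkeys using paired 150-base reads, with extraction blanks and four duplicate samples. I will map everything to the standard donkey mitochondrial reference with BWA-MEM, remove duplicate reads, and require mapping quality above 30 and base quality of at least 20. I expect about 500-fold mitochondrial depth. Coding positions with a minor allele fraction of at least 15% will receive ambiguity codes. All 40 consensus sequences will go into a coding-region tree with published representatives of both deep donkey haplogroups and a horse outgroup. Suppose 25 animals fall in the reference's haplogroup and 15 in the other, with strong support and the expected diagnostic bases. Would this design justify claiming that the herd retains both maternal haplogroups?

For your claim to be wrong, one of those two groups would have to be an artifact, so consider what could manufacture it. Mapping to a single reference favors reads that resemble it, and 15 of your animals belong to the more distant lineage. But donkey haplogroups differ by only around one base per read in the coding region, which BWA-MEM handles easily. Any remaining bias would pull sequences toward the reference and make the second group harder to find.

Nuclear copies of mitochondrial DNA need a little more thought. With only a mitochondrial reference available, their reads can align there with high mapping quality, so that filter will not reliably remove them. However, mitochondrial genomes normally far outnumber any one nuclear insertion, even in blood. At 500-fold depth, such reads might push scattered positions over your 15% threshold, and the resulting ambiguity codes would weaken the separation. To create a false haplogroup, they would have to overwhelm the true sequence at diagnostic sites across the coding region, and do so in only some animals. That is very hard to reconcile with strong support and the expected bases.

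Contamination faces a similar difficulty, since foreign DNA would have to dominate many blood extracts. Your blanks and duplicates provide a check on that, and swapping labels within the herd would change who carries each lineage without changing which lineages are present. Nor are you merely naming two branches of your own tree, because the published representatives tie them to the recognized haplogroups. The horse is distant enough to make the exact root less certain, but membership does not depend on that position.

Related animals could make the 25 to 15 split a poor guide to the number of founders, and only breeding females will pass either lineage on. Neither point affects whether both exist in the herd today.

With that result, I would be highly confident in claiming that the herd retains both maternal haplogroups. Run the survey as you have designed it.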